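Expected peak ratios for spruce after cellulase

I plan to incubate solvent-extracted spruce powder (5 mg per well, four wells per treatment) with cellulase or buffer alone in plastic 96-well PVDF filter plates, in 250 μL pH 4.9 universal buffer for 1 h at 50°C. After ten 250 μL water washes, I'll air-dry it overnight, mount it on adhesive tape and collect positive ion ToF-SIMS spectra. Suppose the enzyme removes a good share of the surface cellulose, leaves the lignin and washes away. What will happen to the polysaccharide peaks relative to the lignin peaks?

ToF-SIMS samples only the outer nanometre or two, so little bulk digestion is needed. At roughly 1 m²/g, that layer holds about 10 μg of your 5 mg, of which perhaps 4 μg is cellulose. Even if all of it dissolved, you would have only about 0.1 mM glucose equivalents, too little for much product inhibition or to strain the buffer.

Siloxane or phthalate from the plates could coat the wood, and a few micrograms would be enough to matter. However, both dissolve poorly in water, contact is brief, and the particles offer roughly 50 cm² of surface against a few cm² of well wall. Trace transfer is plausible, but erasing the contrast would take a nearly continuous film, and both treatments share the same plastic and tape. Siloxane would reveal itself at m/z 73, 147, 207 and 221, and phthalate at 149, so leave overlapping peaks out of your ratio.

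Buffer residue could also alter ion yields. Even with 50 μL retained each time, ten washes dilute free salts by roughly ten million times or more. Some sodium will stay on the wood's acid groups, but both sets see the same buffer, so this should shift them similarly.

The polysaccharide peaks, such as m/z 127 and 145, should therefore fall relative to the guaiacyl lignin peaks at 137 and 151, compared with buffer alone. They won't vanish, because hemicellulose and inaccessible cellulose remain. Lignin's larger share of the signal will reflect enrichment as cellulose is removed.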